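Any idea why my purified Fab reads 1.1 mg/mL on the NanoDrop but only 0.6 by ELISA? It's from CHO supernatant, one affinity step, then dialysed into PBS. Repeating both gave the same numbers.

My first suspect is the NanoDrop conversion. The default setting assumes that an absorbance of 1 equals 1 mg/mL, whereas a Fab typically gives about 1.4 at that concentration. If you used the default, your 1.1 is really about 0.8 mg/mL, which closes much of the gap. Recalculate with the extinction coefficient from your sequence, blank against the dialysis buffer, and check that the reading at 320 nm is near zero and A260/A280 is around 0.5 to 0.6.

Next, look at the ELISA standard. Whole IgG or a different Fab can respond quite differently from your molecule, and a twofold bias would repeat perfectly well. Ideally, use a purified lot of the same Fab. With an IgG standard, compare in moles of binding sites, though even that is approximate. Check that three or four dilutions give the same back-calculated concentration, using a diluent containing BSA.

If the difference is real, the likeliest extra protein is free light chain or its dimer. CHO cells often secrete it in excess, and Protein L or kappa resins capture it, so it adds to A280 while being missed by an antigen-binding or CH1-dependent ELISA. Run reduced and non-reduced gels and look for a non-reduced band near 25 kDa or excess light chain after reduction. The dimer is easily overlooked because it runs close to Fab on both non-reduced gels and size exclusion. Repurifying on CH1 resin removes it, and cation exchange is a good alternative.

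If the gel looks right, use analytical size exclusion to check for aggregate, and keep the monomer if you find any. For a clean, monomeric preparation, I would trust the corrected A280 unless the ELISA uses the same Fab as its standard. In that case, a remaining shortfall in antigen binding suggests an inactive fraction, and I'd use the ELISA value for functional work.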